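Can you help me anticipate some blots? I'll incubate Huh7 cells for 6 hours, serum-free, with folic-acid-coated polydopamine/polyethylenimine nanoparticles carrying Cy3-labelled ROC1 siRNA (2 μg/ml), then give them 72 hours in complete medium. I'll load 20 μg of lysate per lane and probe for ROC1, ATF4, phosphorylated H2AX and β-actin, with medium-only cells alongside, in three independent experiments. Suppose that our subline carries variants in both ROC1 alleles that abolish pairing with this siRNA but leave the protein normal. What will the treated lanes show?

Your cells will bind and take up the particles during the six hours just as sensitive cells would, become Cy3-positive and load some guide strand into RISC. That guide then finds no matching site in either ROC1 transcript. ROC1 continues to be made, the cullin-RING ligases keep working, and substrates such as ATF4 and CDT1 are turned over normally. The route from ROC1 loss to ATF4 accumulation and DNA damage is never triggered.

The cells could still react to the delivery itself. They spend six hours without serum while a cationic polymer disturbs their membranes and endosomes, which can induce ATF4 and, if severe, H2AX phosphorylation. However, they then have three days in complete medium. ATF4 protein turns over within about an hour once stress subsides, and transient H2AX phosphorylation largely clears within a day. Retained particles would have to cause continuing injury to give strong bands at harvest. That is unlikely at a tolerated dose, and you would probably see rounding, detachment or poor growth.

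The siRNA can also still repress other transcripts through its seed sequence. At roughly 150 nM in the medium, some of this is plausible, but it is usually modest and would have to hit the relevant stress or replication pathways to mimic ROC1 loss. Nothing here points to that.

I would expect the treated lanes to look essentially like the medium-only lanes, with undiminished ROC1 at its normal size, basal ATF4 and phosphorylated H2AX, and even β-actin. Bright Cy3 uptake would be entirely compatible with that result. If either stress marker did rise reproducibly with ROC1 intact, it would indicate a carrier or off-target effect, which particles carrying a scrambled siRNA would help distinguish.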